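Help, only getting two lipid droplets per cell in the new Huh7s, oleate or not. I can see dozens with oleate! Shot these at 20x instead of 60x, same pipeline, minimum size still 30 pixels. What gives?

Your minimum size is almost certainly throwing the droplets away. With the same camera and binning, each pixel at 20x is three times wider and covers nine times the area, so a droplet that filled 30 pixels at 60x now fills about three. Only the biggest droplets or clumps survive the filter.

If that 30 is an area, drop it to 3 or 4. If it's a diameter, as in CellProfiler's IdentifyPrimaryObjects, use 10. Confirm the pixel sizes in the metadata, then rescale the other settings too, dividing lengths by three and areas by nine. That includes smoothing, background subtraction radius, declumping distance and the size limits for nuclei and cells.

Test one oleate image and one untreated image with the outlines overlaid. If the droplets reappear, you're done. If they're still missing, look at the thresholded mask before size filtering. Droplets absent there need a lower threshold or less smoothing, while droplets fused into a few blobs need declumping by intensity.

Three-pixel objects are hard to tell from noise, and tightly packed droplets may not resolve at 20x. In that case, report total droplet area or background-subtracted integrated stain intensity per cell, which should rescue these images. Reshoot at 60x if you need true counts, sizes or a direct comparison with the earlier data.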